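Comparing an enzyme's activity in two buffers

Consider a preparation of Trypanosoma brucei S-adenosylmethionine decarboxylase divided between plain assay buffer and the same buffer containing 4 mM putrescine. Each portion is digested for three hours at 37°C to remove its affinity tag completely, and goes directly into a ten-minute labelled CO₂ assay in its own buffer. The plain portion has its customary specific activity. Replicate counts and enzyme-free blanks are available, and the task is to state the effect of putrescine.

Most people would first subtract the blanks and divide one rate by the other, and here that is correct.

The simple ratio can mislead when this enzyme first encounters putrescine at the start of a short assay. Its response appears to be slow even at millimolar concentrations, so the counts then reflect incomplete activation. The usual precaution is to keep both portions at 37°C for about two hours before supplying substrate, a duration that rests on a reported observation and is not an established minimum.

In this example, the enzyme has already spent three hours at that temperature with putrescine during tag removal, and the concentration is maintained in the assay. The control has had the same warming and retains its normal activity. A further wait is unnecessary.

Provided the reactions were quenched within the linear range, calculate

stimulation = (mean counts with putrescine − blank)/(mean counts without putrescine − blank).

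Counts can stand in for rates when reaction time, enzyme amount and substrate labelling are equal. Report the ratio with its uncertainty and the substrate concentration used.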